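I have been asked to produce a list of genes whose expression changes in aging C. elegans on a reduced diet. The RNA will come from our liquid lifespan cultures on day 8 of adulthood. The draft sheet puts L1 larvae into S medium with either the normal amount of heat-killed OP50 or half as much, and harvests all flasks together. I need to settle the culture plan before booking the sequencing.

Halving the food from L1 and harvesting by date could leave me comparing adults with dauer larvae, so my gene list would reflect stage. Live bacteria can allow around thirtyfold dilution, but with heated food, twofold may stop development. The evidence is slight, and I don't know our batch's margin.

I will grow one population on the normal ration, wash the young adults, and split them between the diets then. If the project requires larval restriction, I will first watch a small half-ration culture for a week and proceed only if nearly all mature.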